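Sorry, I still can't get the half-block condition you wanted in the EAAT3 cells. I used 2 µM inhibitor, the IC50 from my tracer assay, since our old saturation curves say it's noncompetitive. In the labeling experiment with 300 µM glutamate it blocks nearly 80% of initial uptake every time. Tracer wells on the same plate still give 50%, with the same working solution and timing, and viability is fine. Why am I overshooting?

Your inhibitor is most likely more potent at high glutamate, because it prefers a state EAAT3 enters during transport. That is mixed inhibition leaning uncompetitive, and the old curves could easily have missed the modest fall in Km. Your tracer wells argue against a dosing mistake.

- Try 0.5 µM. With a Hill slope of one, 80% block at 2 µM puts the IC50 there.
- Bracket it with 0.125, 0.25, 0.5, 1 and 2 µM at 300 µM glutamate, keeping your labeling timing, and interpolate the half-block dose.
- Include vehicle wells and blanks (untransfected cells or saturating TFB-TBOA) at that same glutamate concentration, since oversubtracting background exaggerates block.

If the shift disappears with matched blanks, background was the culprit. Otherwise, use the new dose and retitrate whenever you change glutamate.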